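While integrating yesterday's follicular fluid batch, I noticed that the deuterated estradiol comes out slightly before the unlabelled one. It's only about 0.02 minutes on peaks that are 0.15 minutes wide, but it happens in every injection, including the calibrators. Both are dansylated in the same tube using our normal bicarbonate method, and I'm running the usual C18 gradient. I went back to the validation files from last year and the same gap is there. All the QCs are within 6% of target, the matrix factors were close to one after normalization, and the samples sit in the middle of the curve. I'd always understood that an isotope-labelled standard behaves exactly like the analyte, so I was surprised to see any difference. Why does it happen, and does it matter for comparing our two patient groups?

This is a normal deuterium isotope effect, and it won't affect your group comparison. Carbon-deuterium bonds are slightly shorter and less polarizable than carbon-hydrogen bonds, so the labelled compound is retained a little less on C18. Labelled standards behave almost, but not exactly, like their analytes.

A shift matters when it exposes the two compounds to different ion suppression. Your peaks overlap almost completely, and normalized matrix factors near one show that the standard is compensating properly. The gap was also there during validation, and your QCs are good.

Carry on with the method as it is, making sure the integration windows capture both peaks fully. Carbon-13 estradiol would essentially remove the gap, but nothing here justifies switching.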